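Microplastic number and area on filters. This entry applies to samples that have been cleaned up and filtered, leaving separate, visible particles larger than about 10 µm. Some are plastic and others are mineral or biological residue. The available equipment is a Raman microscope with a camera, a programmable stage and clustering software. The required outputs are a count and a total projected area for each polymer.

1. Take counts and sizes from a darkfield image. Quick clustered Raman maps drop weak spectra, especially at edges, and tend to understate number and, above all, area.
2. Validate automatic outlines against hand-marked fields, because all totals depend on them.
3. Identify each particle from about 20 s of signal near its centre, where spectra are stronger.
4. Total only library-confirmed particles, since appearance cannot establish composition.
5. Compare one quick map with these totals before trusting others, because experience elsewhere is mixed and your losses may differ.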